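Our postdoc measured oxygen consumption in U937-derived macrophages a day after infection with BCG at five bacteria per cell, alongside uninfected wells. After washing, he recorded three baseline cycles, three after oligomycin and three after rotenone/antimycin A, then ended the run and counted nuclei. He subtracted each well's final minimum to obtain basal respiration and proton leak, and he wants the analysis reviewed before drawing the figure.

His analysis is appropriate. A mycobacterial load this high calls for care when the cells receive FCCP ahead of rotenone/antimycin A. That sequence can push non-mitochondrial oxygen use above its earlier level, making the subtraction too large and sometimes producing negative respiration. The background must then come from parallel wells spared the uncoupler.

His run had just two injections, and neither was FCCP. Every well therefore already supplies a suitable background, and another plate would add nothing on this point.

He should keep the rates normalized to cell count and proceed as he began. Basal respiration is the third baseline reading minus the lowest reading after rotenone/antimycin A. Proton leak is the lowest oligomycin reading minus that same final value. The difference between the two is ATP-linked respiration.

Infected wells may finish higher than controls, because infection can increase non-mitochondrial consumption on its own. Using each well's own endpoint accounts for that. After the customary look at the traces for failed injections, he can draw the figure.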